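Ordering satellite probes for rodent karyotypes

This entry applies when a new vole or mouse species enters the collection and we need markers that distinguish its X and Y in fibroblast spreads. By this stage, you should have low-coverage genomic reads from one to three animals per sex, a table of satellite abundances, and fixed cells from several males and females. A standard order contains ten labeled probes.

1. Divide male by female abundance after normalizing to library size, so sequencing depth does not create bias.
2. Reserve at least five probes regardless of that ratio. This matters most, because autosomal copies conceal Y enrichment, and equal amounts may sit at different positions on X and Y.
3. Fill those places with relatives' sex-chromosome satellites, then families sharing a ribosomal DNA supercluster, then clear tandem repeats. Include both highly and moderately abundant families (about 0.1–0.25% of the genome), since the largest can be diagnostic or label all centromeres alike.
4. Give the remaining places to ratios ≥ 2, families without female reads, or ratios < 0.75, taking the most abundant each way first. Retain strongly male-biased families even below 0.02%, because they may be confined to Y.
5. Hybridize several animals per sex, including the DNA donors, because even an extreme ratio with a huge excess can be an autosomal variant.
6. Record arm, position, site count and intensity. These selection guides come from few species, so trust only reproducible patterns.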